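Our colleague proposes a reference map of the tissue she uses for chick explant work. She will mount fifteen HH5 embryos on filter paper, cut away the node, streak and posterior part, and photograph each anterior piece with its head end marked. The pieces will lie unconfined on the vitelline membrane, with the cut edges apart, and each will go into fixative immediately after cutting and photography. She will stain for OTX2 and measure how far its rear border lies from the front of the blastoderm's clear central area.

Review: An open midline in an unconfined explant deserves a second look whenever position is the readout. When such pieces are cut at HH4-HH5 and cultured for a day, OTX2 often ends up behind the hindbrain marker KROX20. In HH4 tissue, the separated halves of the neural plate grow, collide and turn back into the space left by the cut. For cultured pieces, we would ask her to push the sides together and burn a close barrier into the surrounding membrane.

That rearrangement takes hours of development, and her pieces are fixed straight away. The halves have no opportunity to grow or fold, so the OTX2 border will reflect its place on the original axis. Closing and confining would add handling without improving the map.

Ordinary care is sufficient. She should keep the pieces flat during fixation, develop the stain equally across samples and use one rule for identifying the border, measuring parallel to the marked axis. We recommend that she proceed with the plan as written.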